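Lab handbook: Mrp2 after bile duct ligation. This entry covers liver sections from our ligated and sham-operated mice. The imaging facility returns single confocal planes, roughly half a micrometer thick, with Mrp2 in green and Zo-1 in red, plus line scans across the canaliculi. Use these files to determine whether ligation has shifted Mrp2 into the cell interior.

1. Keep scans with two equally bright Zo-1 peaks, because these locate membrane in focus.
2. Sum Mrp2 in 0.5 µm windows centered on both peaks to represent membrane (M).
3. Skip the middle. It may contain either lumen or microvilli, which is probably why center ratios and inside/total fractions separate groups less well.
4. For a cytoplasmic reference, sum the next 0.5 µm outward (N) and a deeper 1 µm window (F) on both sides.
5. Compare M/(N + F) between groups, counting each mouse once. Internalization moves signal into the denominator and lowers the score.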